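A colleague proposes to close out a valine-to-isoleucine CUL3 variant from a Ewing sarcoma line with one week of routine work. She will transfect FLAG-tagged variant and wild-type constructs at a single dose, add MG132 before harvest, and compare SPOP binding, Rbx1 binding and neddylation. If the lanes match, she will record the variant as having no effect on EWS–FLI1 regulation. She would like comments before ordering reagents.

EWS–FLI1 appears in the conclusion but in none of the measurements. Another conservative substitution, E358Q, looks normal on all three proposed checks yet does not bring EWS–FLI1 down in cultured cells. SPOP's hold on the substrate is also weakened, which is one candidate explanation. Her variant could go either way.

The priority is an EWS–FLI1 blot without MG132, covering empty vector and several matched doses of both constructs short of saturation. It is interpretable only once wild type produces an obvious decrease. She should add a SPOP–EWS–FLI1 pull-down with substrate inputs equalized, as accumulation can flatter binding. Abundance takes precedence because it also exposes faulty ubiquitin transfer.

The source line offers a secondary check, though one never ranked against other options. She can deplete CUL3 and SPOP in turn, confirm both depletions, and ask whether EWS–FLI1 climbs as it does in wild-type lines. No response would suggest pathway impairment, while a response would not exonerate the variant.

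She should record it as functional in this setting only if the titrations match, and follow any reproducible shortfall with a half-life measurement.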